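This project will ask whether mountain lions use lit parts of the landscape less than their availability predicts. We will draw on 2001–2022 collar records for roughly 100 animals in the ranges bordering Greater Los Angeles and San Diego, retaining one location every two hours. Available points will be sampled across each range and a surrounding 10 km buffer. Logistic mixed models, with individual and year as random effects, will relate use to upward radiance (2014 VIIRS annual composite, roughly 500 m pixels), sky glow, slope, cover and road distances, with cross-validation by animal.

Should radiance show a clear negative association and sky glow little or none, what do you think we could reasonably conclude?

The design compares used with available locations, and including both light measures helps distinguish locally lit ground from diffuse brightness overhead. Validation by animal tests whether the pattern carries over to other individuals.

One question is whether a 2014 map can represent two decades of tracking. It would mislead if many places had swapped between dark and bright. Around these long-established cities, however, the main contrast is between persistently lit development and persistently dark mountains. New subdivisions and lamp replacements will misclassify some 500 m pixels, but that should be small against this contrast, and would more likely weaken a negative association than create one. The composite is adequate for the question.

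We could reasonably conclude that mountain lions use locally bright areas less than their availability predicts, after allowing for slope, cover and roads, while sky glow adds little detectable association at this scale. Because lights accompany buildings and people, the result supports avoidance of lit places without establishing that light itself is the cause.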